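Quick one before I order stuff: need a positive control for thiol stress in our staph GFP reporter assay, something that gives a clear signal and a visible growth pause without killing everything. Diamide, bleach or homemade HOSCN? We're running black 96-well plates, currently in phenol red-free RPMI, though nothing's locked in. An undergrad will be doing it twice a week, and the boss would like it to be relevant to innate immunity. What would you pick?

I'd pick diamide. It oxidises thiols directly, gives a reversible pause and comes as a weighable solid, so an undergrad can get the same result twice a week.

1. Make a 100 mM stock in water and freeze single-use aliquots at -20 °C, protected from light.
2. Run one pilot with twofold dilutions from 4 mM to about 0.06 mM, dosing exponential cells at an OD600 of 0.1 to 0.2.
3. Read GFP and OD every 10 minutes for three to four hours at 37 °C with shaking. You'll need clear-bottomed plates, plus untreated, medium-only and reporter-free wells.
4. Keep the lowest dose giving a clear rise in GFP/OD and a 30 to 60 minute pause, and confirm survival once by CFU. Too much can delay GFP production.

HOSCN is the better match for innate immunity, but needs fresh enzymatic preparation and a TNB assay each time. To satisfy your boss, use it to confirm key results, titrating from about 50 to 400 µM. Include LB wells for that, since staph in RPMI can grow through HOSCN doses that pause it in LB, though your reporter may still respond.

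Bleach makes sense if your promoter responds mainly to HOCl. It reacts with RPMI's amino acids and has a narrow window between pausing and killing, so treat briefly in PBS, then add medium back.

Your RPMI is fine for diamide and has low background fluorescence. Just keep the starting OD fixed, since cell density changes the pause length.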